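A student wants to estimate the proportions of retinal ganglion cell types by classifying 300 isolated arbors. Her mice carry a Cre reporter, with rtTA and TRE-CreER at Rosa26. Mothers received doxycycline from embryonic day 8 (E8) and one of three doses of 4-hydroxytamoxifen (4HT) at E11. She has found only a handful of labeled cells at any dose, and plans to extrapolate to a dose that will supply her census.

A hasty extrapolation would blame insufficient 4HT for what is probably a shortage of cells able to make CreER.

A cell is labeled only if its ancestor had an inducible Tet promoter and then recombined. The expected count is therefore roughly M × f × r, where M is the number of ganglion cells, f is the fraction from inducible ancestors, and r is their recombination probability. Raising 4HT raises only r, which cannot exceed one. An idle promoter loses inducibility, probably through epigenetic silencing, so doxycycline begun after about E5 leaves f near zero.

She must therefore preserve f first, by starting doxycycline at E2–E4, counted from the plug. She can pilot 1 mg/mL in water through E12, titrating one 4HT injection at E11. This window is approximate, so she should include doxycycline-only litters and positive controls given doxycycline from conception plus 4HT.

If a fraction p of retinas is usable, each averaging k traceable arbors, she needs at least 300/(kp) retinas across several litters. Patches may reflect clones that stayed inducible, so neighboring cells should not be assumed to be independent samples.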